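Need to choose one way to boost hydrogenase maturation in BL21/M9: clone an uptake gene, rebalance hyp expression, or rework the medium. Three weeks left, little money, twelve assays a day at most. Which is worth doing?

Rework the medium. Standard M9 contains no added nickel or iron, and BL21(DE3) has a defective fnr gene, which leaves its nickel transporter poorly expressed. Adding nickel costs almost nothing, whereas either cloning option could consume your three weeks.

Titrate it, because more is not always better. With its own HypA and HypB, the Cupriavidus soluble hydrogenase in M9 autoinduction can need only 1 µM and may lose activity at 25 to 100 µM, while the IPTG-induced regulatory hydrogenase can keep gaining up to 100 µM. The best dose varies between labs for unknown reasons, so check yours.

In week one, try 0, 1, 25 and 100 µM NiCl2, each with 50 to 100 µM ferric ammonium citrate. Four conditions in triplicate fill a day's twelve assays. Add the metals from separate sterile stocks, at or before induction, and record final OD, because nickel is more toxic in minimal medium. Run your current recipe and 5 µM against the winner next, keeping the lowest dose that gives full activity. If activity is still rising at 100 µM and growth holds up, go higher, and avoid trace mixes rich in EDTA, which binds nickel.

In week two, keep the best metal condition and compare 18 and 25 °C at 0.05 and 0.2 mM IPTG, assuming that is your inducer (for the soluble enzyme, try lactose autoinduction too). Slower synthesis gives the maturation proteins time to keep up. If the enzyme is oxygen sensitive or relies on the host's Hyp proteins, also test sealing the cultures at induction. Use week three to confirm the winner in independent cultures at your working scale.

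Compare activity per mg of total protein and include the same reference condition every day. If your large subunit is normally cleaved, a western is a useful check that costs no assays, since a shift to the slightly smaller form indicates nickel insertion and processing.

If metals make no difference by the end of week one, check that the construct includes the enzyme's own protease and accessory genes, and try supplemented TB to see whether M9 itself is limiting. My fallback would be borrowing a compatible hyp plasmid, or a K-12 strain (DE3 for T7 constructs). An uptake gene such as hoxN1 may be worth cloning later, since it can double or triple the soluble enzyme's activity at low nickel, a gain that extra nickel does not reproduce.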